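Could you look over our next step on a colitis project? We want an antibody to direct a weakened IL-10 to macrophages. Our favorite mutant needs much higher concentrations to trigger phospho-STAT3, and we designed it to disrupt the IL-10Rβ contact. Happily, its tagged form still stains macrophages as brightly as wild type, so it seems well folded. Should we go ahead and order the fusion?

Bright staining with weak signaling typically arises when a cytokine still catches one receptor chain but recruits the other poorly. Your mutant is probably already anchored through IL-10Rα, so an antibody may add little. Before ordering, titrate your unfused variants against wild type on macrophages, subtracting staining on receptor-knockout cells. Favor one whose cell binding collapses while high doses still activate STAT3. This reasoning is borrowed from sparse IL-12 evidence, so compare targeted and irrelevant-antibody fusions directly. Similar EC50 values would mean that targeting has restored nothing.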